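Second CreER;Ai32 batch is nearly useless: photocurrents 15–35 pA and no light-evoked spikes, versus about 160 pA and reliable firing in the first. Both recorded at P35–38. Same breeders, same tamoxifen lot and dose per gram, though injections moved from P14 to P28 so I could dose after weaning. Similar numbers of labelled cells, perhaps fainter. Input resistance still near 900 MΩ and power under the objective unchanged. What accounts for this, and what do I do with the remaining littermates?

The likeliest cause is too little time for channelrhodopsin to accumulate. Your first batch had 21 to 24 days between the first injection and recording, whereas this one had only 7 to 10. Recombination happens within days, but membrane ChR2 builds up over weeks. Similar numbers of fainter cells fit that well, since poorer recombination would mainly give you fewer cells. At 900 MΩ, 15 to 35 pA gives roughly 14 to 32 mV at steady state, and much less during a brief pulse, so the missing spikes need no separate explanation.

Keep the littermates and record at P49 to P56, three to four weeks after dosing. I wouldn't give more tamoxifen, because it cannot increase expression in cells that have already recombined. Start with one mouse at about P50, measuring photocurrent in five or six cells with your original holding potential and light settings. Check spiking in cell-attached mode before breaking in. If currents are approaching 160 pA and firing is reliable, use the rest, and if they are only partway there, wait another week or two.

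Should currents stay flat after four weeks, the next possibility is that the driver labels a different population at P28 than at P14. Compare cell position, capacitance and firing pattern between batches, and image fixed sections at identical settings. A different population would mean returning to P14 dosing.

If the experiment must be done at P35 to P38, go back to P14 for future litters anyway, and use these animals for histology or piloting. Pulses of 20 to 50 ms might recruit some cells now, but the firing would be too variable to compare with your first batch. If dosing after weaning matters more, inject at P21 and record at P42 to P45. Either way, fix the interval in your protocol, and check for an age effect before pooling the older littermates with batch one.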